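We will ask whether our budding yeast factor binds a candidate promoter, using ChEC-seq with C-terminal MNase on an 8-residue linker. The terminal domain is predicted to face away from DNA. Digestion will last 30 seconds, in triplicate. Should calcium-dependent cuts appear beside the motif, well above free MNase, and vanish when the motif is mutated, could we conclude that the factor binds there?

**Review:** A short tether fixed far from its target caught my eye, because such an arrangement may keep an enzyme from its substrate. That is probably why C-terminally tagged Rap1 cuts well with 33 residues and undetectably with 8. The resulting error is a bound site that appears vacant, so it misleads when someone draws conclusions from missing cuts.

Your conclusion would rest on cuts that are present. The linker might well weaken the signal or hide other sites, but poor reach cannot create cleavage that exceeds free nuclease and depends on the motif. The outcome you describe would itself show that MNase gets to this DNA.

Yes, you could conclude that the factor binds there. Keep the construct, normalise and subtract the free MNase counts as usual, and run the experiment as proposed.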